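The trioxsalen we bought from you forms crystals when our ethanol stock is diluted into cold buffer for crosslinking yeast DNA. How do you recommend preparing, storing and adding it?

Trioxsalen is barely soluble in water, so cold buffer readily precipitates it.

- Prepare 0.5 mg/mL in absolute ethanol, mixing at room temperature until clear, overnight if necessary.
- Store tightly sealed aliquots in the dark at −20°C. Warm and redissolve completely before use.
- Just before use, dilute fivefold into room-temperature 50 mM Tris, 50 mM EDTA, pH 8, while vortexing. This gives 0.1 mg/mL in 20% ethanol.
- Resuspend the cells immediately, then chill and irradiate in a thin layer at 365 nm, starting with ten minutes and swirling periodically.

Slight cloudiness is usually tolerable. If coarse crystals persist, add smaller portions between irradiations or use the more water-soluble aminomethyltrioxsalen. Wear gloves and UV eye protection, as both are strong photosensitisers.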